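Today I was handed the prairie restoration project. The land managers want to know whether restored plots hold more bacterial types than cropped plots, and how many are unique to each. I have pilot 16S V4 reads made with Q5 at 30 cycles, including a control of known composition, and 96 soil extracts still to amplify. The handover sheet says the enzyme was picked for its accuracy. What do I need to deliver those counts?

I should choose the enzyme by measured chimeras before counting anything. High fidelity doesn't stop unfinished strands from priming on relatives. Denoising will clear most base errors, but chimeras my caller misses will inflate richness and masquerade as unique taxa.

I'll amplify the control with Q5 and AccuPrime at 30 and 25 cycles, enumerate its possible two-parent chimeras, and score the percentage of reads at least three bases nearer a chimera than any reference. The lowest wins, provided yield and denoised errors are acceptable. Soil may behave differently, so I'll run several extracts alongside.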